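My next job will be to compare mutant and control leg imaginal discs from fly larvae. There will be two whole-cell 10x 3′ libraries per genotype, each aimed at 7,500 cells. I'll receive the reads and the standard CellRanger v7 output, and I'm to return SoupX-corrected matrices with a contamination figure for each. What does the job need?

The biggest decision is which barcodes SoupX treats as cells. In whole-cell pupal leg preparations, v7 routinely calls more than loading predicts, and the low-UMI surplus can push the contamination estimate up. I don't know whether discs behave that way, so I'll check. If one library were overcorrected, I could mistake its lost counts for an effect of genotype.

For each library, I'll compare the number called with 7,500 and plot a histogram of log UMIs, looking for a second, lower peak. Then I'll cluster and run SoupX on the default calls and on the top 7,500, 9,000 and 10,500 barcodes, supplying the same raw matrix every time.

If the estimates are all low and steady, I need no cap. Whole cells usually give 0–10%. If they are all high, I'll investigate real contamination and the markers SoupX is using.

If they fall to a plateau, I still need to see what I'd be dropping, since RNA-poor cells could be among those barcodes. Should they have distinct markers, I'll first try retaining them and taking the contamination fraction from confident cells only. Otherwise I'll cap, in this order:

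1. I'll rerun `cellranger count` with `--force-cells=9000`, which is 20% over the target.
2. I'll redraw the histogram, wanting a smaller but visible low peak. If it has vanished, I'll try 10,500. Barcodes that pass basic filters can outnumber the target, so 7,500 is no ceiling.
3. I'll remove what remains of that peak with a UMI threshold at that library's trough.
4. I'll apply our usual disc filters for detected genes and mitochondrial reads, then run the final correction.

All four libraries will get the same check, including a look at any low peak in those I leave uncapped. I'll record a separate decision for each before comparing genotypes.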